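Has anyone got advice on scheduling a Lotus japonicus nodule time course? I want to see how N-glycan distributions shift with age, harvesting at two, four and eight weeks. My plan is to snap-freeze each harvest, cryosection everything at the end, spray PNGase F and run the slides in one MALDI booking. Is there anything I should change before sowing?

Keep the snap-freezing, but plan to fix and embed before you cut. Unfixed frozen soybean nodules give no identifiable N-glycans, perhaps through loss of glycoproteins during washing. Fixed in formalin and embedded in paraffin, they give dozens. Your schedule stakes every time point on Lotus escaping that problem.

Give intact nodules 24 hours in 10% formalin, process into paraffin and cut 7 µm sections. Once they are dewaxed and rehydrated, steam them for half an hour in citraconic buffer at roughly pH 3. Dry them immediately in a desiccator, with no water exchange, and use PNGase H+ for a humid two-hour digestion at 37°C. You get more compositions that way than with the usual PNGase F routine, including around twice as many with core fucose.

Not every lab sees the same thing, so sow a few extra plants early. Run their nodules frozen and embedded side by side with one lot of enzyme, and look at glycan counts and localization. Unless frozen keeps up on both, put all three ages through paraffin.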